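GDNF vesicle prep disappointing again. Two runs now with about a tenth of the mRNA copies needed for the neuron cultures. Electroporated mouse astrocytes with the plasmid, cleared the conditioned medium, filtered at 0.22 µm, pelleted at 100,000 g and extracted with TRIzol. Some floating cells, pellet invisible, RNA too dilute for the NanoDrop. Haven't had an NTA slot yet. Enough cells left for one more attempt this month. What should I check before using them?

Check RNA recovery first, since an invisible vesicle pellet followed by an invisible TRIzol pellet gives you two easy places to lose 90%. Neither the invisible pellet nor the NanoDrop reading means failure, as both are normal for small EV preps.

Take a known amount of control RNA through a mock extraction and compare it with unextracted input by RT-qPCR. If recovery is poor, add 15 to 20 µg of GlycoBlue, precipitate overnight at −20 °C and dissolve in 10 to 15 µL, or use a low-input column. Also run leftover RNA neat and diluted tenfold before reverse transcription. A shift well below 3.3 cycles means inhibition. Either fault could mean you had more copies than you measured.

Next comes poor delivery or cell damage. Test any saved producer cells for GDNF mRNA, or spare a few for a GFP pilot at two or three pulse settings with endotoxin-free plasmid. Some floaters are expected, but I'd want roughly 40% positive and 80% viability among the cells you collect from. Use DNase and a no-RT control, because plasmid inflates copy numbers.

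Then consider isolation losses. A 0.22 µm filter can remove larger vesicles, so clear at 300 g and 2,000 g and use a prerinsed 0.45 µm PES filter, working aseptically. Spin at 100,000 g for 90 to 120 minutes, mark the pellet position and let it soak in cold PBS before resuspending. In the pilot, assay medium before and after filtering, plus the pellet and supernatant, to locate any loss. Collect at about 8 and 24 hours so you catch early release. Save an aliquot for NTA, but don't wait for it.

If all that checks out, passive loading is probably the limit, as bulk electroporation often puts little mRNA into EVs. I'd then expand the cells or try nanoporation rather than repeat the run, and meanwhile scale the neuron experiment down to fewer, smaller wells.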